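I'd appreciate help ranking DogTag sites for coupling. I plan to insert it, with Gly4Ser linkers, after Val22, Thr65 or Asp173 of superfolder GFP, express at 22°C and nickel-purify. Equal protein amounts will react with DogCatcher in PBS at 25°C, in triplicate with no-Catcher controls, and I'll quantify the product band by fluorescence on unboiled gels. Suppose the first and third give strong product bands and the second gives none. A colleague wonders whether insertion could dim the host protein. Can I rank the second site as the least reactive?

No, because your assay cannot see coupling at that site. Thr65 is the first residue of the Thr65-Tyr66-Gly67 chromophore, so inserting DogTag after it will abolish fluorescence altogether. Even complete coupling would give no fluorescent product band. Your no-Catcher lane should confirm this, as the unreacted protein will be dark too.

Run boiled samples, which retain the isopeptide bond, stain with Coomassie, and measure the fraction converted to product over time for all three constructs. Because position 65 is buried inside the barrel, that construct may also misfold or aggregate, so check its solubility. For a useful comparison of three sites, replace it with another surface-loop insertion.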